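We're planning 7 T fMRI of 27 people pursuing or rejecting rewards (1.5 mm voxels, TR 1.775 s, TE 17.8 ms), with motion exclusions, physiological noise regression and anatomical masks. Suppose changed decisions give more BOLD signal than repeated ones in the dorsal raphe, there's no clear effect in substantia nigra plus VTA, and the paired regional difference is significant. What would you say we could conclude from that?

The first thing I look at is the echo time, because the substantia nigra is rich in iron and loses signal quickly at 7 T. Could you simply be blind there, making the raphe look special? Nigral T2* is very roughly 12 to 18 ms at that field, and BOLD sensitivity peaks when TE is near T2*. Your 17.8 ms is in about the right range. The nigra will be darker and noisier than its neighbours, but it should retain usable signal, and the VTA has less iron.

Then I think about which region is harder to measure overall. The dorsal raphe is tiny and sits against the aqueduct, with pulsation and partial-volume problems. Substantia nigra plus VTA gives you many more 1.5 mm voxels to average, which offsets its lower signal. Both get the same participants, trials and noise correction, so I don't see a large built-in advantage for the raphe.

You also have the direct paired test, which matters because significance in one region and not the other would establish little. With effects expressed as percent signal change, extra noise in the nigra mainly widens the error bars and makes that difference harder to detect. To manufacture it, the nigra and VTA would need a much weaker vascular response to the same neural activity, and nothing here suggests that.

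So I'd take the result at face value. Dorsal raphe BOLD is higher when people change their decision than when they repeat it, and this effect is larger than in the dopaminergic midbrain. That supports a preferential association between the raphe and changes of choice, and argues against a uniform brainstem arousal or vascular response. I'd word it as "greater than in substantia nigra plus VTA" and report that region's confidence interval, since a smaller effect there remains possible.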